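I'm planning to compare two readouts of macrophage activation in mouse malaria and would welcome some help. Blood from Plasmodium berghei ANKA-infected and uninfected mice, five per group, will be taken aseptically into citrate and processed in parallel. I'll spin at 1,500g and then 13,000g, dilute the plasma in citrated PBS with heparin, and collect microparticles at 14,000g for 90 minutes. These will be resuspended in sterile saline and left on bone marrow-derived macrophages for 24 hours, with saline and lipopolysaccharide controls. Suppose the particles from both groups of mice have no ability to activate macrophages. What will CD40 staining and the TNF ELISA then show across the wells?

From the macrophage's position, the experiment begins with a small addition of saline and particles to its usual medium. Over the following minutes and hours it may bind and engulf the particles, but under the stated assumption this delivers no activating signal. Any response would have to come from something accompanying them.

The most plausible passenger is material from infected blood. Parasitised red cells, free parasites and most haemozoin should be removed by the 1,500g and 13,000g spins. Soluble TNF and interferon gamma do not pellet and would arrive only in residual fluid. Dilution of the plasma, removal of the supernatant, resuspension and addition to medium should together reduce them by roughly several hundredfold or more. Even a nanogram per millilitre in plasma would become a few picograms per millilitre, which is unlikely to shift either readout appreciably. Citrate and heparin are similarly diluted, so the cells keep their calcium and remain attached.

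The cell could also encounter endotoxin, since sterile reagents are not necessarily free of it. With aseptic collection and ordinary endotoxin-free reagents, a stimulating dose is unlikely, and parallel processing would expose both particle groups equally.

Timing might matter if a response faded before measurement. A macrophage meeting lipopolysaccharide secretes most of its TNF in the first several hours, but ample TNF remains in the medium at 24 hours. CD40 rises more slowly and is well expressed by then, and a brief, cold harvest will preserve the difference.

Wells receiving particles from either infected or uninfected mice should therefore resemble the saline wells, with low basal CD40 staining and TNF near or below the detection limit. Only the lipopolysaccharide wells should show clearly increased CD40 and abundant TNF. The two readouts should agree.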